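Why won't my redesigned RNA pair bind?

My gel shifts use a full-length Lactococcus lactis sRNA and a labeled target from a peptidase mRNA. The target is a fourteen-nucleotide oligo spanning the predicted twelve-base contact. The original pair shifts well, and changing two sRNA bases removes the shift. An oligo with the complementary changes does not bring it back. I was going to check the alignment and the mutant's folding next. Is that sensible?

Yes. On a long leader, rescue can fail because the mutated sRNA bases also pair with a second, unrepaired site. Your fourteen-base oligo has no room for another site, so that explanation does not apply.

Redraw the duplex and verify that the substitutions really face each other. Check the mutant sRNA's integrity, compare its predicted fold with the original's, and refold it before repeating the titration beside the original pair. Include higher concentrations, since the replacement pairs may be weaker. If it appears misfolded, choose different substitutions.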